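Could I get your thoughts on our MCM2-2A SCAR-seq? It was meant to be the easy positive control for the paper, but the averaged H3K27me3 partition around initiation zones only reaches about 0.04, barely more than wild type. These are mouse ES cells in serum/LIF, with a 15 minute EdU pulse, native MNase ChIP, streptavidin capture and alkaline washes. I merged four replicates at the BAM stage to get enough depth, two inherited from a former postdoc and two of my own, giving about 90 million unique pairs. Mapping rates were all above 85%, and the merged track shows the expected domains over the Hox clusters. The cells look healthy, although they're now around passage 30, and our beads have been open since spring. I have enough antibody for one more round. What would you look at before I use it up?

I would undo the merge and plot the partition for each replicate separately. My best bet is that the inherited pair and yours have opposite strand conventions, through different adapters or read processing, and are largely cancelling out. Check whether only one pair used IDT xGen UDI-UMI adapters, with which read 1 is expected to be the complement of the nascent strand, reversing the sign. Mapping rates and Hox domains would look normal either way, since neither depends on strand.

Reprocess all four from FASTQ through one pipeline, assigning each fragment's strand from read 1 only, because counting both mates independently erases the asymmetry. Around 20 million pairs each is plenty for an averaged curve. Run a published MCM2-2A dataset alongside, and if that is flat too, check the script and the genome build of your initiation zones.

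If you get mirror images, confirm the orientation from the library records, since not all UMI adapters reverse it. For xGen UDI-UMI libraries, swap the forward and reverse counts once, giving (R - F)/(R + F), and check that they now show the leading bias. Then merge the corrected counts, as the original BAMs would cancel again. If one pair is strong and the other flat, suspect a sample mix-up or failed strand separation in the flat pair. Genotype your culture and inspect any reads covering the Mcm2 mutations in each BAM. Passage 30 alone wouldn't worry me, but a wrong or mixed genotype means thawing an early vial.

If all four are weak and the genotype is right, look for unlabelled DNA surviving the capture. You can test this without antibody by taking adapter-ligated input from EdU and no-EdU cells through click, capture and qPCR, comparing old and new beads. I'd want the no-EdU sample at least five cycles later. Make the 0.1 M NaOH fresh regardless, since this test won't reveal parental strands that stay annealed to labelled ones. Old beads are more likely to cost you yield than asymmetry.

You may not need another round at all. If you do, use genotyped cells, harvest immediately after the pulse, and include a stranded input. Run H4K20me2 from the same chromatin if you can, as an independent check on the leading bias, and hold back half the ChIP DNA before the click so that a failed capture doesn't cost you the experiment.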